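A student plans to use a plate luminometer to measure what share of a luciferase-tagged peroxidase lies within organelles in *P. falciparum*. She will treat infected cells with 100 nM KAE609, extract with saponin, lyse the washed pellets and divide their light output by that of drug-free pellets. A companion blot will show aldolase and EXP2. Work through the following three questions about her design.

Release of a cytosolic enzyme can be incomplete at 100 nM KAE609 yet complete at 1 µM, where this parasite's mitochondrial and apicoplast signals remain strong.

**1. Would a blank aldolase lane make her ratio an organellar fraction?**

No. Aldolase can disappear at 100 nM, and the luminometer would count any unreleased cytosolic peroxidase along with organellar protein.

**2. How should she change the experiment?**

She should compare 0, 100 nM and 1 µM for 2 h, using 1 × 10^7 trophozoite-infected cells each, synchronized to about 30–34 h in normal-sodium medium. Validated saponin at 0.05% and two PBS washes follow. EXP2 should stay, and leftover aldolase means checking stage and saponin before escalating the dose. Dilutions of the drug-free pellet will show whether aldolase becomes undetectable before luminescence does, in which case the blot needs improving.

**3. Which ratio should she use?**

Background signal at 1 µM indicates cytosolic behavior, while persistent signal without aldolase suggests an organellar or membrane pool. She should use the 1 µM ratio, reporting it as an organellar share once a dose plateau and imaging support it.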